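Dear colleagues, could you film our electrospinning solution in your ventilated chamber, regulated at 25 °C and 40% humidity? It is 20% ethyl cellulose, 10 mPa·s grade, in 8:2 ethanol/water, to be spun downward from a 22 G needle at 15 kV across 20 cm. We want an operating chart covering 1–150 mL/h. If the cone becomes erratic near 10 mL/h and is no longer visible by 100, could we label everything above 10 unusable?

Drifting humidity would be most people's concern, but the regulated chamber takes care of that. Our concern is that the chart would judge a product by a sign of good operation learned at one end of the range. When a process enters a different regime, its familiar signs can vanish even though it works well, and a preceding run of failures makes that easy to misread.

Your sign is the cone hanging below the needle. Having watched it become unstable, you would naturally take its disappearance for complete collapse and assume that liquid was hitting the collector. You would then rule out the most productive settings and settle for about 0.2 g/h where about 25 is available.

For your formulation, a cone that has retreated into the needle is normal for stable spinning at 100–150 mL/h. Expect bead-free, porous microfibers that are more uniform than those made at 1 mL/h. The fast flow probably prevents the tip from drying, while ethanol loss may solidify the jet before all its solvent has gone.

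The film alone therefore could not support that label. Let us also collect for ten minutes at 1, 10, 30, 60, 100 and 150 mL/h, vacuum-dry the deposits and examine them by electron microscopy. Mark a rate usable whenever it repeatedly gives a steady jet and separate, bead-free fibers, whether or not a cone shows.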